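A hurried reader would rule out host-DNA removal for ethanol-preserved milk, reasoning that the damaged bacteria would lose their DNA too. In fact enough can survive for sensitive sequencing, for unknown reasons, and skipping the step buries rare organisms in host reads. More generally, designing around an imagined loss can cost real information.

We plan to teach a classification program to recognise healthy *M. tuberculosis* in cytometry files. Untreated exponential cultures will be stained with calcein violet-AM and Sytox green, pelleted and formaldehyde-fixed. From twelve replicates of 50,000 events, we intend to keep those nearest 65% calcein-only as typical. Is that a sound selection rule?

The target presumes that preparation wipes out much of the signal. The pattern matches, though the mechanisms may not.

| Part | Milk | Cytometry |
|---|---|---|
| Feared treatment | Ethanol, then digestion | Fixation |
| What persists | Bacterial DNA | Staining |
| Cost of pessimism | Missed organisms | Best replicates discarded |

The program could learn to call aged or badly gated samples normal.

Healthy exponential cultures retain their staining, at about 90–95% calcein-only and 0–5% Sytox-only. Values of 60–70% are characteristic of ageing cultures rich in double-positives. Set the Sytox boundary around the complete stained live cluster, keep the high-reading replicates, and review the gates and culture age of any low ones before including them.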